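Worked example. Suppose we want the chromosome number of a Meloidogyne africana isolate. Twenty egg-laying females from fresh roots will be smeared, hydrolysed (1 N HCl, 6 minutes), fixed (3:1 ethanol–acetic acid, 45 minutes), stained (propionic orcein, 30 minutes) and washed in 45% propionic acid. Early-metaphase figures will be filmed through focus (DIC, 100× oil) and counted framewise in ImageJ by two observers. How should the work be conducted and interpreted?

Carry out the procedure as planned, and report the modal count from clear early-metaphase figures as the isolate's chromosome number. Have the observers count independently, and record the range and the numbers of figures and females scored.

Meloidogyne chromosomes are tiny and crowded, so one might wonder whether some will be missed or merged. To change the answer, that would have to happen in the same way in most figures. Here, early metaphase offers condensed chromosomes that are still reasonably separate, and filming through focus distinguishes those lying above one another. An occasional overlap will give a stray low count, but overlaps differ between cells and are unlikely to shift the mode across many females. Acid hydrolysis followed by propionic orcein is also the classical preparation for this genus, so the counts can be compared with published ones.

Egg-laying females supply the dividing oocytes needed. Note whether the figures contain bivalents or unpaired chromosomes, since counting bivalents gives the haploid number, whereas univalents in a mitotic parthenogen give the somatic number.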